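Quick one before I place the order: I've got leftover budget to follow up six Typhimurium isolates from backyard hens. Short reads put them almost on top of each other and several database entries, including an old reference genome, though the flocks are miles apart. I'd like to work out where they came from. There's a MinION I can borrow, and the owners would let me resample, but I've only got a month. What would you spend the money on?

I'd spend it on resampling, with culture and short-read sequencing at an independent lab that doesn't keep the matching strain. The MinION would just resequence the same possible contaminant.

Before ordering, check which reference it is. If it's ATCC 14028, descendants of that control also occur in livestock and rivers and can match lab stocks exactly, so the match alone neither proves carryover nor links the flocks. Don't assume the same for LT2 or other lab strains. Ask whether any lab handling your samples used the strain, and when, and check where the database matches came from. Recovery by labs that don't use it supports real circulation.

Other possibilities are a shared hatchery or feed source, or a live poultry vaccine, some of which derive from well-studied strains such as UK-1. Ask owners about vaccination, suppliers and lab contacts.

This week, collect two or three pooled droppings samples or boot swabs per flock, repeating a week later because shedding is intermittent. Send them directly to the outside lab with a field blank. Meanwhile, sequence your lab's Typhimurium stocks and fresh extracts of the six isolates at about 50x. Confirm turnaround before paying.

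If the fresh extracts no longer match, suspect the original sequencing. A match to your stock makes contamination plausible, especially if they were handled together, though negative resampling alone proves little. Check your existing assemblies too. Engineered markers indicate lab origin, newly acquired natural plasmids or prophages favour time outside, and finding neither settles nothing. If the same strain comes back from the hens, compare it with vaccine genomes and trace suppliers. Only then would I borrow the MinION, to compare plasmids and prophages in full.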